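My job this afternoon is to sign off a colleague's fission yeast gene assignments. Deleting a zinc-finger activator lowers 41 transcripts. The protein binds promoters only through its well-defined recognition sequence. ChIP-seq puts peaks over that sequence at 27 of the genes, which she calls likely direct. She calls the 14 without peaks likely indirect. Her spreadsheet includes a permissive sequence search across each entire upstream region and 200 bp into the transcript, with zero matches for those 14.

What would make me dispute the second group? I would object if a gene depended on the activator and had a plausible binding site, yet was dismissed solely for lacking a peak. ChIP sometimes fails at occupied sites, and for some factors this happens especially around the transcription start. Such a gene would have to stay a candidate until tested another way.

The search column settles that. She allowed weak matches and covered both sides of the start site, and none of the 14 has the sequence this protein needs. There is no promoter site for the immunoprecipitation to have missed, and a footprinting experiment would have no motif to examine.

I'll therefore approve the usual split. The 27 with reduced expression and a peak over the motif are likely direct, and the 14 with neither peak nor motif are likely indirect. I'll put the search window and threshold in the legend, keep the word "likely" on both labels, and return the spreadsheet today.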